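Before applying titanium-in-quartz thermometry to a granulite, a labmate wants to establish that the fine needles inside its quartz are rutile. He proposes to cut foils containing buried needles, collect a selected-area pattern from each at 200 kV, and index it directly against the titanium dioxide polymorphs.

Direct indexing risks attributing quartz reflections or double diffraction to a needle. Continued illumination reportedly removes quartz interference around greenalite and siderite in one chert, but rutile in granulite needs testing.

He should finish his quartz measurements, then take timed patterns of a spare needle at constant tilt and flux. If the quartz spots disappear and the needle's own pattern stays unchanged, he should treat the others likewise and index afterwards. If not, he should take low-dose nanobeam patterns from needles that reach both foil surfaces.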